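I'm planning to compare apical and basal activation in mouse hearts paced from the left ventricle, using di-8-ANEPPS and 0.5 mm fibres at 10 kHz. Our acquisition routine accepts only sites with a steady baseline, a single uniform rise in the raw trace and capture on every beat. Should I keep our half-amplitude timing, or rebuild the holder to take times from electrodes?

A fibre collects from beyond the tissue you mean to measure, and anything within reach can be mistaken for the target. Loose bacteria get scored as attached biofilm for that reason. Over the thin mouse right ventricle, light probably from the septum often adds a slow second phase, making half-amplitude times about 2 ms late. Such traces need retiming by their derivative, which removes about half the error.

But that shift depends on an extra phase lifting the peak, and your routine accepts only uniform rises, recorded with a dye and sampling rate fast enough to reveal a second phase. For those upstrokes, the 50% crossing agrees closely with electrical activation. Keep your holder, and compare the accepted sites by half-amplitude timing as usual.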